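Read that the detergent SDS strongly inactivates free hantavirus, and you might think that it makes infected cells safe to handle. Without heat, it can leave them infectious. The thick cell debris may protect the virus, or there may be too little detergent per cell.

Heartworm drug testing has a similar trap. Dish-reared larvae can be paralysed by doses that host-reared larvae shrug off, probably because they develop poorly. The mechanisms need not be related, but both times the version removed from its biological home is the easier one to damage.

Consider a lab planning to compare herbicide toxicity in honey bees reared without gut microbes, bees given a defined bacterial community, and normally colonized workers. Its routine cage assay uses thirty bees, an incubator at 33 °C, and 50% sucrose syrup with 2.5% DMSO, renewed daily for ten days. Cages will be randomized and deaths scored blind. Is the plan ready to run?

The untested step is the transfer of a routine from whole animals to depleted ones, which may have lost protections that nobody has catalogued. The microbe-free bees are the counterparts of the naked virus and the dish-reared worms, and even their syrup could be a challenge. Deaths from its solvent would be booked to the herbicide, and gut bacteria credited with breaking it down. Unlike the other cases, this one can't be fixed by switching to natural specimens, since the depleted bees are the subject.

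For bees, the danger remains to be checked. In fruit flies, 2.5% DMSO alone can kill germ-free adults although conventional adults withstand it, and a solvent-free control reveals the damage without repairing the experiment. The lab should rebuild its assay around roughly 0.25%, with soluble 400× stocks and equal solvent in all groups. That figure is borrowed from flies, so it should first compare vehicle with plain syrup for ten days in each kind of bee, recolonized ones included, and proceed only when survival matches within each.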